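A photocatalyst screen is meant to find the best catalyst for labelling proteins. A solvent rich in DMSO dissolves greasy iridium catalysts, but illuminated deazaflavin attacks that solvent, decomposes faster and looks undeservedly weak.

Seed screens can mislead too. For the shrub Cordia boissieri, gibberellin alone wins in dishes, yet in watered soil it loses to a combination with acid and rooting hormone, possibly because it washes away. In both screens, the surroundings help pick the winner.

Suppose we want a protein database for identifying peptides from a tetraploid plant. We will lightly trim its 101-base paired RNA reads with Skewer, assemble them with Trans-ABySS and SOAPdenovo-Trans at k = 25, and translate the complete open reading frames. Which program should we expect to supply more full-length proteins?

Again, one condition is imposed on rivals and rewards whichever it suits.

| Case | Shared condition | Underrated rival |
|---|---|---|
| Catalysts | DMSO | Deazaflavin |
| Seeds | Dishes | Combined treatment |
| Assemblers | Light trimming | SOAPdenovo-Trans |

Expect Trans-ABySS to lead. That direction is a fact about these programs: light trimming slightly helps Trans-ABySS, but can halve SOAPdenovo-Trans's recovery of conserved BUSCO genes and sharply reduces its complete reading frames.

Before choosing, give SOAPdenovo-Trans reads corrected with Rcorrector, clipped of adapters and trimmed in Trimmomatic with SLIDINGWINDOW:4:15 and MINLEN:30. Accept losing nearly a quarter. Include k = 21 and multiple k-mers, where it can rival even Trinity, and compare BUSCO recovery and complete reading frames.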